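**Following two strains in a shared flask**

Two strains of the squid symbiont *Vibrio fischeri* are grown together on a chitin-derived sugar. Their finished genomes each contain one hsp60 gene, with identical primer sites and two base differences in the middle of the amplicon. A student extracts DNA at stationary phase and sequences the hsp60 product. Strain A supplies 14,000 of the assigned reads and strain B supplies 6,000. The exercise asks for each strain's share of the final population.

Marking down strain A on the grounds that hsp60 reads can mislead would put an error into a sound estimate. Such an adjustment needs a reason why one kind of cell should yield more reads than another.

That reason exists in surveys of mixed Vibrio species. There, *V. cholerae* and *V. vulnificus* are likely to be overrepresented. Each has an hsp60 copy on both chromosomes, and primers may also favor some templates. Those surveys call for calibration against mixtures of counted cells.

In this flask, the competitors belong to one species, have one copy apiece and offer the primers the same binding sites. Their amplicons are almost identical. A cell of either strain should therefore contribute about equally, and the common efficiency cancels when a proportion is taken.

Proceed by dividing each strain's reads by the assigned total. Strain A makes up 14,000/20,000, or 70%, and strain B makes up 30%. Repeat the competition in independent flasks, and use the variation among them to describe uncertainty in the outcome.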